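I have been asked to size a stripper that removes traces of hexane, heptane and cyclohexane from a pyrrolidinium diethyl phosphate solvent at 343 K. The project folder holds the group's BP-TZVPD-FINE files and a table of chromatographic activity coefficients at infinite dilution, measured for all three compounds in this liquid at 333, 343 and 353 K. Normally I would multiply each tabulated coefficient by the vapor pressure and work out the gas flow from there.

Do I need to compare COSMO-RS levels? I would if I were predicting missing values. FINE favors accuracy for alcohols, ketones and ethers but can put alkanes tenfold high in these salts, whereas cheap BP-SVP-AM1 comes closest for hydrocarbons, undershooting less than BP-TZVP. Results differ among labs, so I would check that against the table before trusting any prediction.

However, every compound has been measured in my liquid at my operating temperature. No calculated coefficient enters the design. I will multiply the measured values by the vapor pressures and size the stripper normally.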